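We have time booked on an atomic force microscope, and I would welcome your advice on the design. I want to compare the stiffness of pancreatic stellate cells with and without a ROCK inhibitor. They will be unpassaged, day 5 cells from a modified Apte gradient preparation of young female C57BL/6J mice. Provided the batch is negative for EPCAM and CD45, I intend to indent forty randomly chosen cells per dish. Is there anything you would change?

Sort the fresh isolate with SCA1 selection, and count mesothelial cells against fibroblasts on the day you indent. Cultures like yours contain mesothelium, which generally carries neither EPCAM nor CD45. Random probing therefore pools two cell types into one stiffness distribution.

Chill the isolate on ice for 5 minutes, then add anti-SCA1-PE and anti-F4/80-PECy5. Gate for retinoid fluorescence in the indo-1 violet channel, exclude F4/80-positive events and collect the SCA1-positive cells. Sorting may activate them, so draw inhibitor and vehicle dishes from the same sort. Plate chamber slides from it too.

During your day 5 microscope session, fix those slides (4% paraformaldehyde, 15 minutes) and permeabilize them (0.4% Triton X-100, 5 minutes). Label mesothelium with anti-GPM6A and fibroblasts with anti-SCA1 overnight at 4°C, including a mesothelial positive control. Follow with secondaries for 2 hours at room temperature, and divide each count by total nuclei.

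Take your forty cells per dish from the sorted cultures, and report both fractions with each preparation's stiffness comparison.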